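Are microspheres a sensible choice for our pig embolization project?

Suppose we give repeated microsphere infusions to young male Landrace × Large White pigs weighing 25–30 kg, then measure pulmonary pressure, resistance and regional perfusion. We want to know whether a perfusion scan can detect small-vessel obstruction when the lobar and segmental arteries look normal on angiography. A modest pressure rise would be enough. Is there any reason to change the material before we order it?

No, microspheres suit this question. The time to change is when a project needs severe hypertension together with lasting blockage of large arteries. In your kind of pig, three weekly rounds of 15 cm silk suture strands achieve that unaided, with mean pulmonary pressure about 50 mmHg four weeks after the last round.

Your scan, however, has to find disease behind normal-looking lobar and segmental arteries. Long silk would plug the very vessels that must stay open. Any perfusion defect could then be put down to a visible proximal blockage, and you would learn little about detecting small-vessel disease. The higher pressure would buy you nothing.

Choose calibrated spheres sized for the vessels you want to obstruct, keep them well suspended, and infuse small aliquots while following pulmonary pressure, systemic pressure and cardiac output. Take a baseline perfusion scan so that each pig serves as its own comparison, and document open proximal arteries on the day of the final scan. Go ahead and order the microspheres.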